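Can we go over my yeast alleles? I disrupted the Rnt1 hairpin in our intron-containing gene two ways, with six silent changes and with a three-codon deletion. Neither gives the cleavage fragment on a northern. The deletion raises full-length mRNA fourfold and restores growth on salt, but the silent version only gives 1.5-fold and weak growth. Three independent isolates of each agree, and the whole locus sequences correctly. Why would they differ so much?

My best bet is that both alleles block cleavage, but the silent changes created a 3′ splice site. Paired with your intron's donor or a cryptic one, it could divert transcripts into decay, weakening rescue despite a clean cleavage northern. Look for a new CAG or TAG, especially after a pyrimidine-rich stretch and plausible branch point.

Test this first by RT-PCR on all three strains, with primers upstream of the donor and downstream of both the edit and native acceptor, and sequence unexpected bands. Use rrp6Δ to reveal unstable products, and sample several times after adding salt, which can briefly pause this decay. Then disable the donor in all three. Splicing is implicated if the edited alleles now match while wild type changes little, though losing native splicing can confound growth.

The substitutions could instead introduce destabilizing slow codons, impair normal splicing, or leave a weak Rnt1 substrate whose fragment escapes detection. The deletion might also remove another decay element or alter protein activity. Your isolates and sequencing make background mutations unlikely.

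If there are no new junctions, compare all three in RNT1 and rnt1Δ backgrounds, at about 25°C because the null is sick. If the silent allele stays below wild type without Rnt1, it has its own cost. If all three converge, it was still being cut. If the deletion stays above wild type, it has an additional effect. Normalize to SCR1 and measure spliced and unspliced RNA separately.

Meanwhile, check codon usage and predicted folding, then build two new silent alleles with fewer changes, similarly optimal codons and no new acceptors, targeting the tetraloop and top of the stem. If the genetics is ambiguous, test cleavage with recombinant Rnt1 in vitro. If only the silent allele adds junctions, estimate Rnt1's contribution from the deletion, provided its protein functions normally.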